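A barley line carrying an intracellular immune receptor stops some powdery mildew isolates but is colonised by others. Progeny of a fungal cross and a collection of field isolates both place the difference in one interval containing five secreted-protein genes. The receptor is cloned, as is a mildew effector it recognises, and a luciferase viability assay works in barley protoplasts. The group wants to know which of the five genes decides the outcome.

Start with how a mapping peak arises. An isolate is blocked when it makes the recognised effector, or trigger, and nothing suppresses the response. If every isolate makes the trigger, only suppression varies, so both maps point to the suppressor. Pairing that gene with the receptor reveals nothing, because there is no death to prevent.

It follows that the first screen must supply the trigger. Check its location and expression, confirm that it kills with the receptor, and clone each candidate from blocked and colonising isolates without signal peptides.

Within each protoplast preparation, measure receptor alone (B), receptor plus trigger (D), and receptor plus trigger plus each allele (S). Fix the trigger dose and balance DNA with a neutral construct. Death removes B − D of the signal and the candidate restores S − D, so fractional rescue is (S − D)/(B − D).

Look for rescue, even partial, by only the colonising allele, with baseline and receptor-free signals unchanged. Also pair each allele with the receptor alone, since death from only the blocked isolate's allele indicates ordinary recognition.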